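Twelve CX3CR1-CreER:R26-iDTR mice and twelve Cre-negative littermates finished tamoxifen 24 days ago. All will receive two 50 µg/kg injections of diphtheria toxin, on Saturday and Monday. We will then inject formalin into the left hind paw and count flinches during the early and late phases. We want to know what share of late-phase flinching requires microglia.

Consider what produces a drop in flinching. As a bookkeeping approximation, write:

Drop on day t = M × m(t) + G × g(t) + S × s(t).

Here M, G and S are the contributions of microglia, dorsal root ganglion macrophages and skin macrophages, and the lowercase terms are the fractions missing.

Waiting after tamoxifen brings s near zero. It does not remove g, because ganglion macrophages stay sensitive to the toxin. Tuesday's measurement would therefore probably contain two unknowns, and assigning it all to M risks an overestimate of unknown size.

We need g near zero while m is still large. Ganglion macrophages regain their numbers three days after the last injection, whereas spinal microglia stay mostly absent through day 4. Hence, inject formalin and score on Thursday.

That window is thinly documented, so estimate each missing fraction in the tested mice as 1 − (density ÷ control density), using Iba1 for cord and ganglia and F4/80 for paw skin. An exclusively late-phase drop cannot establish g = 0, since macrophage depletion can produce it too. Even restored counts do not guarantee restored function.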